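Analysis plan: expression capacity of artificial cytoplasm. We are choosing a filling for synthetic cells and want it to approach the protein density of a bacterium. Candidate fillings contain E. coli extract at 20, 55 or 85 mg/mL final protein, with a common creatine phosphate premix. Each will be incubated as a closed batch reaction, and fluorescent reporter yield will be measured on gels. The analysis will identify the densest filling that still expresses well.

Each yield arises from a pairing of extract and nucleoside triphosphate (NTP) concentrations. Because denser extract needs more NTPs, a common premix could make us reject a usable filling.

We will therefore test every filling at 1×, 2× and 3× NTP (1× is 1 mM each ATP and GTP, 0.67 mM each CTP and UTP), retune magnesium, and compare fillings at their own optima. We expect extra NTPs to restore much of the dense filling's output, although high levels inhibit dilute extract. Supporting evidence is narrow, so we will confirm the shift on separate days.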